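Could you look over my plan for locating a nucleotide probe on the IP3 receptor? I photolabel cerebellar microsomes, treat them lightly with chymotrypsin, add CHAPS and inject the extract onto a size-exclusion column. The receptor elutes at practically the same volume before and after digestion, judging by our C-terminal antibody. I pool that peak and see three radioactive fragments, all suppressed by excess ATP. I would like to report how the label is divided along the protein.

What catches my eye is that you separate by size after cutting and adding detergent. A released domain would elute later and miss your pool. Elution volume offers little reassurance: at constant shape, radius follows the cube root of mass, so losing a tenth of the mass shrinks it only 3 to 4%. Your antibody follows only pieces bearing its epitope.

Such release is sparsely documented, so test for it:

1. Chromatograph undigested receptor and digests labeled with and without excess ATP.
2. Examine all fractions, plus insoluble material, on gels for protein and radioactivity.
3. Identify each ATP-sensitive band by mass spectrometry. Late fractions can contain receptor pieces alongside other nucleotide-binding proteins, so competition cannot tell them apart.
4. Add up each receptor fragment's competable counts across the run, correcting for the portion loaded, and compare the total with undigested receptor.
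5. Put a labeled digest of purified receptor straight onto a gel and look for bands your pool lacks, remembering that purification can change labeling and cleavage.

Until then, your percentages describe only the pooled material.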